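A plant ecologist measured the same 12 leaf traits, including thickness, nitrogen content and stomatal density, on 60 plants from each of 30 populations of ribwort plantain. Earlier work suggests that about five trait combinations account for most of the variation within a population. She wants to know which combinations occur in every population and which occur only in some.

**1. Why should she not simply compare separate PCAs?**

Each PCA absorbs its own sampling noise, and rotation can leave shared and local components mixed. Even after rotation to maximal congruence, exactly shared components can miss the usual Tucker cutoff of .95 about half the time. A value of .89 would be weak evidence against sharing. She should impose identical loadings and measure the fit lost, using common and cluster-specific simultaneous component analysis.

**2. How does she fit that model?**

She standardizes traits within populations and sets Q = 5 components. Population i, with nᵢ plants in cluster k, is modeled as Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. C holds Q−s common loading columns and Bₖ holds s specific ones. Scores Fᵢ are uncorrelated with unit variance within populations.

- Partition the populations into clusters. Initialize C from pooled data and Bₖ from each cluster's residuals.
- Compute the singular value decomposition Xᵢ[C, Bₖ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ.
- Update C by regressing all stacked data on the common scores, and Bₖ by regressing its cluster's data on the specific scores. Alternate score and loading updates until convergence.
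- Move each population to its best-fitting cluster and refit until assignments settle.
- Keep the best of 25 random partitions plus one from the all-specific model.

A scree test on all-specific models gives the cluster count.

**3. How does she decide what is shared?**

For s = 0 to 5, she records R(s) = 1 − residual sum of squares / total sum of squares and maximizes [R(s)−R(s−1)]/[R(s+1)−R(s)]. This cannot select either endpoint, so she also inspects the curve. She reports C as shared, rotating it separately from each Bₖ. She checks that starts agree and compares neighboring values of s and Q, because similar specific components can pass as common. Without prior knowledge of the counts, she should expect the whole model to be right only about half the time.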